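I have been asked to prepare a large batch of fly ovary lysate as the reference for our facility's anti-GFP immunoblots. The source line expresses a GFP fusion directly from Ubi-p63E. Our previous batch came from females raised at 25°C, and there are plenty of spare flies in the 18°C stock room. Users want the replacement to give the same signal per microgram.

Band intensity reflects how much fusion accumulated while the flies grew. Ubi-p63E products can build up more at 18°C, against the familiar GAL4/UAS pattern, so those spare flies could make an overly strong standard. That is known for MSL1 with MSL2 at 86Fb, but untested for my fusion.

I will rear the replacement at 25°C. Before ever substituting cold stocks, I would blot ovaries from independent rearings against twofold dilutions and divide the loading-corrected 18°C signal by the 25°C signal, accepting them only if that ratio stays near one.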